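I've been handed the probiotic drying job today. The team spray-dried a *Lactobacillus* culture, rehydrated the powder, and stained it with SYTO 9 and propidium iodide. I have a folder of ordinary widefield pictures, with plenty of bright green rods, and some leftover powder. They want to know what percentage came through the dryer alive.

Normally I'd divide green by total, but that could count empty cells as survivors. Propidium iodide needs nucleic acids to bind, whereas SYTO 9 also clings to the perimeter, leaving outlines that blur into solid rods. Unless red extracellular coats are common, my ratio is only a ceiling. I'll resolve the green rods by structured illumination, move any hollow ones into the damaged count, recalculate, and plate the powder. The evidence comes mostly from ethanol-treated staphylococci and is mixed across labs, so I need to see whether dried lactobacilli do this at all.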